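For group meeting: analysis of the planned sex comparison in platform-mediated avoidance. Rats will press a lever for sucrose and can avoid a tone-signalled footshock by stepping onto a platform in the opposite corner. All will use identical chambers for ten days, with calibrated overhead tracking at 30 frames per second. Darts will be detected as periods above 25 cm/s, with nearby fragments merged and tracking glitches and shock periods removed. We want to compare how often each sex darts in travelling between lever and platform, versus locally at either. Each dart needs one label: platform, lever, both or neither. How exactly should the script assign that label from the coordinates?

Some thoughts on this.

The obvious rule labels each dart by the zones touched between its first and last frames. But what do those frames represent? They mark where speed crosses 25 cm/s. They need not mark where the rat set off or stopped.

Could a real crossing then lose its label? Yes. A rat accelerates away from the lever and brakes before the platform. In a small chamber, the fast portion may touch one zone or neither. A full trip would then get the same label as a local burst. Does merging fragments help? It repairs dips in the middle, but does not restore the slow ends.

Would the error cancel between sexes? I would not assume so. Differences in size or acceleration could shift the threshold crossings and mimic a difference in route. Frame rate worries me little, since a rat at threshold moves under a centimetre per frame. Glitches and shock reactions are already removed.

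Could I pad every dart by a fixed time? That risks including a separate visit and creating false crossings. The surrounding movement gives a better boundary.

I am fairly confident that clipping is the main risk, so I would detect darts at 25 cm/s but label the whole movement. Extend each dart backward and forward until smoothed speed stays below about 5 cm/s for 0.2 seconds. Never extend through excluded frames, and count darts sharing one movement once. Define fixed, separate zones large enough to contain the body centre of either sex when pressing or on the platform. Assign both if the extended path touches both zones, platform or lever if it touches only that zone, and neither otherwise. These cutoffs are starting values, so check a sample from each sex against video before freezing them.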